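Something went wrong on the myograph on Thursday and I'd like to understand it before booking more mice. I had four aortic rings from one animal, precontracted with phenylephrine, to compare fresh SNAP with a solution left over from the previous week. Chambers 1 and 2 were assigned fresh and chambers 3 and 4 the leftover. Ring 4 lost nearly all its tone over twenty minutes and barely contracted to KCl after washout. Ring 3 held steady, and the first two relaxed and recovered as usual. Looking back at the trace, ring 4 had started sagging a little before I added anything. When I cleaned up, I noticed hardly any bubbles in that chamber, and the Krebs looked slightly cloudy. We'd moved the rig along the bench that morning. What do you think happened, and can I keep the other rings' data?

Most likely chamber 4 lost its carbogen supply, through a line kinked or loosened in the move. Without bubbling, bicarbonate Krebs loses CO2 and turns alkaline, precipitating calcium salts while the ring also runs short of oxygen. That explains the cloudiness, the fading tone and the poor KCl response. The leftover SNAP is an unlikely culprit, since the sag began before you added it and ring 3 got the same solution.

The main alternative is a slipped mount or damaged ring, though neither would cloud the buffer. A normal KCl response at the start would argue against dissection damage, while a sudden step in the trace would suggest slippage.

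You can check this without a mouse. Run all four chambers with fresh, gassed Krebs for 30 to 60 minutes, then compare bubbling, clarity, temperature and pH, which should be about 7.4 at 37°C. If chamber 4 bubbles poorly, swap its gas line with a neighbour's. A fault that follows the line is in the tubing or valve, while one that stays is a blocked inlet. Clear deposits with dilute acetic acid as the manual allows, and rinse well. Recalibrate all four transducers too, since the rig has moved. If the gas is fine, look for drift or a loose support on that channel.

I'd keep rings 1 to 3, provided their KCl responses and precontractions were in your usual range and the calibration holds. Exclude ring 4 as a technical failure and record why. Ring 3 holding steady fits the old SNAP having decomposed, but it is one ring from one mouse, and you haven't shown that it could relax.

Next time, rotate treatments between chambers and finish by giving fresh SNAP or 10 µM nitroprusside to any ring that didn't respond. Comparing the two SNAP solutions at about 340 nm beforehand will show how much is left in the old one, and may save you some animals.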